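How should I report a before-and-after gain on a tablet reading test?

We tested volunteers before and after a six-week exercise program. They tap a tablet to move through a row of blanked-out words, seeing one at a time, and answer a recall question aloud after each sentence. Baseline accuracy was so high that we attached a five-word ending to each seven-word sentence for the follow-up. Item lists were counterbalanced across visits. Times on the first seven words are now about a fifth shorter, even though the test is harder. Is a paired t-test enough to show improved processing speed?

A paired test cannot separate the program from the change in your sentences, and the new endings alone could produce a gain that large. In moving-window reading, unchanged words can be read about 25% faster when the sentence is longer. This includes words well before the addition, and harder recall does not necessarily make people more careful. Readers may see the longer row of blanks and allow less time per word, though that account is untested.

Visit and length coincide completely in your data, so no covariate will untangle them. Here is what I would do.

1. Repeat the follow-up with seven-word sentences. Comparing visits at equal total length is the essential repair. To credit exercise, you also need a control group tested on the same schedule.

2. Measure the length effect by randomly assigning fresh volunteers to the short or long version. Ideally, vary length within people too, and try a display that conceals it. The 25% figure rests on incidental evidence in one language, and may not carry over to mixed lists or displays without length cues.

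3. On the shared words, fit `log(RT) ~ length * trial + (1 | participant) + (1 | item)`, with random slopes where supported. Standardize trial, and code short as −0.5 and long as +0.5. For length coefficient b, the percentage change is 100 × (exp(b) − 1). Skip per-person residualizing, which removes group differences.

4. Drop word seven and refit, because it used to attract the end-of-sentence pause. If you ever insert words mid-sentence, also drop those directly after the insertions. Expect most of the speedup to remain.

5. Model recall across trials with a logistic mixed model before concluding that people got bored. Speeding up with rising accuracy points to learning, while falling accuracy points to disengagement.

6. Use the same number of trials, fillers and blend of questions throughout. Readers adapt to what you ask, although this matters much less than length.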